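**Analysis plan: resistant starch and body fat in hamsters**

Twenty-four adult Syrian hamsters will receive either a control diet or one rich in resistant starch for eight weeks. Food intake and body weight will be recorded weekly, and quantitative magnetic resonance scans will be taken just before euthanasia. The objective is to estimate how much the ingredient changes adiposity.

**Primary outcome.** Adiposity will be indexed by dissected depot mass. Fermentable starch can enlarge the caecum, and in germ-free mice bulky caecal contents appear to be read inconsistently as fat. A similar error here could mask real fat loss.

**Rejected alternatives.** Deducting caecal mass from body weight would leave scanned fat uncorrected. Scans of carcasses without caeca will not be used, because that procedure can increase fat readings in animals with normal guts.

**Collection.** A first technician will record body mass, then excise and weigh the full caecum. A second, unaware of diet and caecal size, will isolate and weigh interscapular brown, inguinal and visceral fat within predefined anatomical limits.

**Model.** Each depot will be analysed as mass in grams = intercept + diet effect + slope × (body mass − full caecal mass).

**Uncertainty.** Interference has not been established for hamsters or this diet. We will therefore graph scanned fat against total depot mass by group. An upward shift or greater spread in starch-fed animals will be reported as suggesting caecal interference.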